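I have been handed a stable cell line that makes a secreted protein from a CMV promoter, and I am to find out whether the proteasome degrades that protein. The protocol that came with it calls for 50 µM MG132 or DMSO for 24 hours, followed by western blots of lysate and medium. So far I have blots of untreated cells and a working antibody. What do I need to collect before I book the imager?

I must measure transgene mRNA in every condition I blot. Even with CMV, long, high-dose MG132 can lower the transcript enough that protein drops severalfold in both cells and medium. I will run RT-qPCR with DNase, controls without reverse transcriptase and stable reference genes, then compare 2^(−ΔΔCt) with the protein fold change. If both fall, the blot leaves degradation undecided, and I need a short chase. Evidence for this reversal is narrow, so I will check my own cells, piloting 1–10 µM for 2–8 hours to find a treatment that accumulates polyubiquitin but preserves mRNA and viability.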